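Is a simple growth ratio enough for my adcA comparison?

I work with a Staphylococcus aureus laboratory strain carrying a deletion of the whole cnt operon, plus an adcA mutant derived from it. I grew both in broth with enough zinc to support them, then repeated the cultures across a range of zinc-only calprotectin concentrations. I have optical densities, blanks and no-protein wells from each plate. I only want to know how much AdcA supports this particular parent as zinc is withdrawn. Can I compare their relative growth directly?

You can. Using blank-subtracted readings, calculate R = (density with protein)/(density without) for each strain, then give 1 − R(mutant)/R(parent) at each concentration.

Zinc-only calprotectin can inflate AdcA's apparent importance in cells with working Cnt, probably because the metals it leaves unbound disrupt zinc uptake by staphylopine. Both of your strains lack the whole operon, so that pathway is not there to be disrupted. The variant suits your question about zinc withdrawal. Report the values as AdcA's contribution in the cnt deletion background, and name the protein you used.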